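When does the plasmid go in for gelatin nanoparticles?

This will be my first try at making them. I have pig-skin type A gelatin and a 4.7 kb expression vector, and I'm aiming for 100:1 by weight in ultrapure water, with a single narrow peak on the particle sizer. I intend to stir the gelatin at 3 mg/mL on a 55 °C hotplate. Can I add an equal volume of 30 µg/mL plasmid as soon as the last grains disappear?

Wait for it to cool. At your ratio in water, adding plasmid at 55 °C gives much less uniform particles, at over twice the diameter you get at 37 °C or room temperature. You need the heat to dissolve the powder, and heating–cooling cycles are useful later for stabilizing assembled particles, but the mixing itself should be cooler. Take the clear solution off the hotplate, bring it and your DNA to 37 °C, then combine the equal volumes and vortex at full speed for 1 minute.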